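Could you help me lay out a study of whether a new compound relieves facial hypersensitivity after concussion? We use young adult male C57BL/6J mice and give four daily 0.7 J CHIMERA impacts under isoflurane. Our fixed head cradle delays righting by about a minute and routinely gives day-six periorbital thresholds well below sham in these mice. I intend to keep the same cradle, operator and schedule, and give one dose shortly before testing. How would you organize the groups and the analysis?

Keep your injury protocol as it is. The time to worry about a setup is when its only credentials are energy, impact count and righting time. Those can all match while allodynia is missing, because impacts about 5 mm forward of bregma delay righting much as bregma impacts do but leave thresholds near sham. Your setup already gives low periorbital thresholds in the same kind of mice, which is direct evidence of the behavior you want to treat. You have no need to reposition the cradle or run a site comparison.

I would organize the study this way.

1. Use four groups: sham with vehicle, sham with compound, impact with vehicle, and impact with compound. The treated shams will show whether the compound changes responses without injury.

2. Choose the smallest improvement worth detecting, and calculate group sizes from the variability in your own threshold records.

3. Habituate the mice to the testing apparatus, take baseline thresholds, and randomize them, spreading the groups across cages and sessions.

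4. Deliver the four daily 0.7 J impacts with your usual cradle and operator. Give shams the same isoflurane exposure, and log righting times as you normally do.

5. Six days after the last impact, give coded compound or vehicle at a fixed interval before testing. Have a tester who is blind to both injury and treatment measure periorbital von Frey thresholds. Check for sedation or impaired movement, since either can reduce withdrawal responses.

6. Estimate the difference between compound and vehicle in the impacted mice, with a confidence interval, and compare it with the corresponding difference in shams. Report the two vehicle groups as well, so that readers can see the size of the deficit being treated.

Go ahead with the existing setup, and judge the compound by how far it returns the injured mice toward sham thresholds.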